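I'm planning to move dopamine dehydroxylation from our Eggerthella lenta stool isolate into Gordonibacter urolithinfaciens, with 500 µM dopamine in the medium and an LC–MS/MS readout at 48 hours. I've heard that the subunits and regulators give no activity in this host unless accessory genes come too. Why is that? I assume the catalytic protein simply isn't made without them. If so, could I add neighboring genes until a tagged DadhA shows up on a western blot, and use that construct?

You heard correctly. The short insert is inactive because G. urolithinfaciens does not functionally replace the enzyme's accessory genes. Removing any one of the five genes dadhD–H abolishes dopamine dehydroxylation in this host.

Failure to make the protein cannot be the whole explanation, however. The enzyme is still produced when most of those genes are individually missing, so your blot could approve a dead construct. The five probably contribute to expression, maturation of the enzyme and electron transfer. You don't need their exact jobs settled, because supplying the full set works.

1. Map the whole dopamine locus in your isolate and identify dadhA–I, dadR and dadS.
2. Put all of them in your first construct. This is the choice that matters most. Keep the helicase-domain gene and the hypothetical gene, since both are among the required five despite their annotations.
3. Take the accessory genes from the dopamine cluster itself. If your isolate also has the catechin set, that will not substitute.
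4. Verify the plasmid by sequencing and introduce it into G. urolithinfaciens, making an empty-vector strain at the same time. Don't screen for activity in your Escherichia coli cloning strain, where even the complete set is inactive.
5. Grow the transformant, the empty-vector strain and the donor anaerobically with your 500 µM dopamine, sampling at the start and at 48 hours.
6. Quantify m-tyramine against a standard. Count the construct as working when it forms product, as the donor does, above the empty-vector background.

If you later want a smaller plasmid, the predicted membrane anchor dadhC, the regulator dadS and the ferredoxin dadhI can each be dropped, though removing them together calls for a fresh activity assay. For this experiment, skip the gene-by-gene additions and build dadhA–I with dadR and dadS.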